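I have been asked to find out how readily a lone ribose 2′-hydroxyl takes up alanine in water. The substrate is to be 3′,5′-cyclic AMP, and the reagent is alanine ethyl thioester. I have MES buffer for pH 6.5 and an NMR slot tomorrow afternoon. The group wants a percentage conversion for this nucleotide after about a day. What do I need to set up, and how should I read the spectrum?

A phosphate on the 5′ oxygen makes me pause. With this thioester at pH 6.5, nucleoside 5′-mono-, di- and triphosphates give far less ester than plain nucleosides, most plausibly because their extra charge raises the diol's pKa. That makes them poor models for an RNA end. If that were my job, I would use adenosine and check it against 5′-AMP and a short duplex, since labs do not all see the same thing.

But the phosphate in cyclic AMP is attached through both the 3′ and 5′ oxygens. It is a diester, and this compound reacts about as well as nucleosides do. It also has exactly the lone 2′-hydroxyl that I was asked about. Swapping in adenosine would introduce a 3′-hydroxyl and change the question. The ordinary procedure is right.

First, I will record a spectrum of cyclic AMP in the buffer, so that I can recognise unreacted material and choose a well-resolved proton to follow.

Next, I will combine 20 mM cyclic AMP with 200 mM thioester in 0.5 M MES. I need the reagent with its amine free, because an N-acylated thioester will not do this reaction. Once everything has dissolved, I will measure the pH and bring it to 6.5.

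The mixture will then stand at room temperature for 18–24 hours, which fits tomorrow's slot. I will note the exact time and check the pH again when I take the spectrum.

Finally, I will identify the 2′-ester, helped by the downfield shift of the proton on the acylated carbon. I will integrate the same proton in product and starting material, then divide the product integral by the total for all nucleotide species and multiply by 100.

I am going ahead with cyclic AMP and will report that percentage, uncorrected, as its 2′-acylation yield.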